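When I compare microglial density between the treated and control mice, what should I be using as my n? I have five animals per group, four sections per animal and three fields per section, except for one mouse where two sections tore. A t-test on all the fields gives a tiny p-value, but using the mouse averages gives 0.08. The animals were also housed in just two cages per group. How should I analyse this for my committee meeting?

Use the mouse, so n is five per group. Fields from one animal aren't independent, which makes the tiny p-value misleading. The caveat is that if treatment was assigned by cage, as with food or water, the cage is strictly the experimental unit and n is two.

For the meeting, I would do this:

1. Calculate one density per mouse as total cells divided by total area sampled. Keep the mouse with torn sections, provided its remaining sections cover comparable anatomy.
2. Compare groups with Welch's t-test, and report the difference and its 95% confidence interval alongside the p-value.
3. Plot all ten mice, coloured by cage, so everyone can see whether one cage drives the result.
4. If treatment went by cage, also show the four cage means and call the result preliminary. Even with individual dosing, housing the groups separately makes cage effects hard to exclude.

A mixed model with sections nested within mice is a good alternative if you need covariates such as region, but it should give a similar answer, and four cages are too few to estimate cage variance well.

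Tell the committee that the result is inconclusive, since 0.08 neither establishes nor excludes an effect. Bring a power calculation for a new cohort, based on the smallest difference that matters biologically. More mice and cages will help far more than extra fields.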